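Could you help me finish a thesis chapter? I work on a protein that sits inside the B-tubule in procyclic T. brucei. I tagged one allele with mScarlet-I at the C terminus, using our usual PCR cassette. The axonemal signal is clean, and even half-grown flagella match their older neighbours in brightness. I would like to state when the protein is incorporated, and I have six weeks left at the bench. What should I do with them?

Spend them mainly on a second cell line. Your result could come from an early protein, or from a late one whose old-flagellum enrichment was lost through C-terminal tagging. Both would give clean axonemal labelling. Such losses are documented for only two related proteins, and may reflect removal of the regulatory 3′ UTR or altered binding.

1. Start now on an N-terminal mScarlet-I fusion that preserves the native 3′ UTR.
2. During selection, look for an antibody against your protein.
3. Image both lines, picking cells with one nucleus and two kinetoplasts. The posterior flagellum is the growing one.
4. Calculate growing-to-old ratios of background-subtracted intensity per unit length, ignoring very faint cells. Plot them against growing flagellum length for each line.
5. If both sit near one, report support for incorporation during assembly. If only the N-terminal ratios are low, suspect late incorporation and let antibody staining of the parental cells decide.

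Should time run out, write: "The C-terminal fusion enters growing axonemes, but later addition of the untagged protein has not been ruled out."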